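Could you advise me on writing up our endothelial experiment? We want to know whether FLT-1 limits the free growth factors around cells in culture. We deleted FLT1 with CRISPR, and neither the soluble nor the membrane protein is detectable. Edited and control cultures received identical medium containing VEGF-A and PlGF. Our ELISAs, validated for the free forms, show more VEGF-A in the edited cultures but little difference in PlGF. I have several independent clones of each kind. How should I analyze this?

Compare edited and control clones directly for each ligand, and treat the PlGF result as informative. An unchanged level is suspect when an antibody is used to empty a receptor, because it may dislodge one ligand while another stays bound, even at an overlapping site. That design needs a release test on preloaded receptor. Your edited cells make no FLT-1 to retain PlGF, so you can skip that test.

Average the technical wells within each clone, check that cell numbers and collection times are comparable, and use clones as your replicates. Report the difference in each free ligand with a confidence interval.

If the VEGF-A increase holds across clones, conclude that FLT-1 limits free VEGF-A in these cultures. If the PlGF interval is tight enough to exclude a change you would care about, say that losing FLT-1 has little net effect on free PlGF here. Free levels also reflect production and clearance, so avoid presenting either difference as a pool size. Attribute the findings to FLT-1 as a whole, since your edit removed both forms.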